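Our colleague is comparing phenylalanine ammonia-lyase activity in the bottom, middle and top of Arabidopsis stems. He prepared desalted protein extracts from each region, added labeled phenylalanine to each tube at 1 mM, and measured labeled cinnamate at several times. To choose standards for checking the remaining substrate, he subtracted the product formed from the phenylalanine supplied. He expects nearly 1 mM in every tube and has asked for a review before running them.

These data arise in separate, well-mixed tubes, where a known dose of substrate meets the enzyme from one stem region. The product accumulates in the same liquid, so the amount formed tells him how much substrate that reaction has used. His subtraction is sound.

A similar budget fails when labeled phenylalanine is fed through a living cut stem. There the lignifying base meets the solution first and appears to consume more as its supply rises, leaving upper tissue with far less than uptake would suggest. He added label after making the extracts, so the basal enzymes cannot deprive the other samples. He also measured conversion directly, with no need to guess it from unfed plants.

He should go ahead, diluting all the stopped reactions equally and bracketing the concentration expected after dilution. For a hundredfold dilution, that is about 10 µM. Activity is the slope of labeled cinnamate against time over the linear interval, corrected for a boiled-extract blank and divided by the amount of protein.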